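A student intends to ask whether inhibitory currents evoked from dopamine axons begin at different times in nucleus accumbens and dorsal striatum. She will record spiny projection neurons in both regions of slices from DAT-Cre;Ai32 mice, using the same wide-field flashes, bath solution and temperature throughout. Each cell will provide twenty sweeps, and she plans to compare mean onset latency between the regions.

Question 1. When does channelrhodopsin delivery distort such a comparison?

It does so when groups mix routes, because these currents start later with Ai32 than with a virus.

Question 2. Does that apply to her experiment?

No. Both regions come from Ai32 mice, with matching stimulation and recording conditions, so no difference in route separates her groups.

Question 3. How should she proceed?

She should time flash onset to current onset in each sweep, average for each cell, and compare the regions directly as planned, accounting for cells from the same mouse.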